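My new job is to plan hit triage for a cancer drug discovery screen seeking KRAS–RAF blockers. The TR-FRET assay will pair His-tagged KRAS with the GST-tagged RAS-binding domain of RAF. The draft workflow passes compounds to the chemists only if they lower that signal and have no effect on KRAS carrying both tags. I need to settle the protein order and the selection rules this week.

The second assay contains KRAS, so I cannot assume that a response there comes from the detection system. In Cdc42–IQGAP1 HTRF, the equivalent filter throws away compounds that disrupt the native complex and spare the tags alone. I do not know that KRAS will do this, but checking takes just one more control protein.

That protein is His-GST. I will titrate hits against it and dual-tagged KRAS, starting with each at 100 nM and keeping antibodies and buffer identical. Anything lowering His-GST at similar doses goes. Anything sparing it stays, including compounds that touch neither control.

Hits lowering only the KRAS control then need a direct binding measurement. I will try thermophoresis on GST-free KRAS beside an unrelated protein with the same tag and label. A dose response from KRAS alone earns advancement, while similar responses from both mean low priority. If solubility ends a flat curve early, I will use native co-immunoprecipitation to decide.

I am adding His-GST and both binding proteins to the order, and moving the rejection step to the tag-only assay.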